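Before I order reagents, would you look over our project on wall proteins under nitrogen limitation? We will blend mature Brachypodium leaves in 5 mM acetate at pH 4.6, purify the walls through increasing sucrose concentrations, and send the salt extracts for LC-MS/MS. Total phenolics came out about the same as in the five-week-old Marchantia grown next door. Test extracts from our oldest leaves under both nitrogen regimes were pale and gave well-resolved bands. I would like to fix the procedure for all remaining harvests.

The usual approach is to isolate walls in plain acidic buffer, and its weakness is that it does little to stop phenolic oxidation in susceptible tissue. Mature Marchantia can give very dark extracts even with dithiothreitol (DTT), and the color survives gel filtration. That plant needs 10 mM tris(2-carboxyethyl)phosphine, 20 mM DTT and polyvinylpolypyrrolidone from the moment it is homogenized.

Your leaves do not have that problem. Brachypodium normally extracts cleanly, and your oldest samples stayed pale under both treatments. The matching phenolics value is no reason for concern, since browning seems to depend on where phenolics are held and how much oxidizing enzyme accompanies them.

Go ahead with the procedure you tested. Take the walls through 0.4, 0.6 and 1 M sucrose in the cold, wash them on mesh, then grind and lyophilize them. Follow two extractions in 0.2 M calcium chloride with two in 2 M lithium chloride, and desalt the pool. Run your routine gel on each batch before submission. You have no extra reductant to buy.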